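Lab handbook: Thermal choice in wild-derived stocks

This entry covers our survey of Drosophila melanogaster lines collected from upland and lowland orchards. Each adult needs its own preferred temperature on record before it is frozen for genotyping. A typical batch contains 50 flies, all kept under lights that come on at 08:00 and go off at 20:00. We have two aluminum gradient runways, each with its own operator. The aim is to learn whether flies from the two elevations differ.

The detail that matters is that these flies are tested alone. A solitary fly settles in roughly three minutes, so it does not need the 20–30 minutes customary for groups. Those waits would stretch a batch across the whole day, and because preference climbs during the light period, testing hour could obscure or imitate an elevation difference.

1. Set each runway to 18–30°C and allow ten minutes for it to stabilize. Coat the walls and ceiling with Fluon so that flies stay on the floor.
2. Hold the room near 25°C and 50–65% humidity, with steady light, because surroundings influence the choice.
3. Validate the timing before the first batch, since it rests on limited work in one laboratory. Compare 3, 10 and 20 minutes with about a dozen flies each. Extend it only if the drift is appreciable against the difference you seek. Recheck sluggish lines, which can get stuck at the cold end.
4. Confirm that the setup detects known behavior. Flies should choose warmer spots late in the day, cooler spots when kept dark, and similar spots on successive days.
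5. Book 14:00–16:00, when preference is intermediate. Capacity per runway is window length divided by trial plus handling time, so 120 ÷ (3 + 1.5) gives 26 flies. Two runways cover the batch.
6. Alternate upland and lowland flies on each runway, so that both share any remaining drift.
7. Release one fly and leave it undisturbed for three minutes. Record the temperature where it sits, once. This is its preference, and filming its path is unnecessary. Check any infrared thermometer against a contact probe, because bare metal and plastic lids mislead it.
8. Collect the fly into its labeled tube and verify the gradient, so that the next fly faces the same choices.

For larger batches, add days and keep the same hours.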